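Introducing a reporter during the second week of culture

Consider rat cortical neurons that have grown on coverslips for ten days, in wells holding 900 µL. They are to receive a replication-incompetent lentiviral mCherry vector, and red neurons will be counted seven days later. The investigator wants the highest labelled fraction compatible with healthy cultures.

Neurons of this age are wrapped in hyaluronan-rich material that seems to screen out some particles, so vector alone misses receptive cells. Supply hyaluronidase alongside it. Retain 600 µL of conditioned medium, less the vector volume, and add 300 µL of warm, freshly prepared enzyme at 90 U/mL in complete medium. Add vector and postpone feeding for at least 48 hours. The final 30 U/mL raises coverage without measurably increasing death, although substantially more is toxic. Because supporting data are few, verify labelling and viability against enzyme-free wells.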